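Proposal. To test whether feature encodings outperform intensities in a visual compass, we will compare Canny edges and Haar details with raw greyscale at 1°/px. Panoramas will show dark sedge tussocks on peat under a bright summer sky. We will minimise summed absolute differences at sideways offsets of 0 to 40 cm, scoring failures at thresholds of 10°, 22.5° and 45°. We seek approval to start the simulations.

Review. An arbitrary failure threshold is the standard complaint about such tests, but your three thresholds answer it.

My concern is that the treatments differ from the control in an additional, unstated way: they flatten uniform regions to nothing. If those regions create the greatest discrepancies, then whatever removes them gains an advantage in the total, however ordinary its features.

With dark sedge against summer sky, only your greyscale condition bears that burden. It will probably align the nearest tussock outlines, which displacement disturbs most. Both encodings could then win at every threshold without either being better than intensities.

I would approve after an amendment. Make the main baseline greyscale with sky pixels set to zero and all others unchanged, in both stored and current views. Examine the mask, confirm the reduction in sky-to-terrain contrast, and retain raw greyscale as a secondary result. At your resolution, this can put pixels alongside edges and above wavelets, though the ranking is not established for sedge. Extend the runs to 0.5, 2 and 4°/px, looking for a wavelet benefit from fine detail at the sharpest setting. State in advance that an encoding counts as superior only if it beats the sky-adjusted baseline.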